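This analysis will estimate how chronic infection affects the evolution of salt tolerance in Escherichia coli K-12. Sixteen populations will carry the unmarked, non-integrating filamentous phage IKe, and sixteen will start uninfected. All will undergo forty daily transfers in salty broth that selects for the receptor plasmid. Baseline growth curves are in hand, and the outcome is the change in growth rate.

Infection status will be measured directly, since growth can remain fast after phage disappears. Receptor selection does not prevent phage-free daughters from arising, so plain passaging could erase the treatment. Both arms will therefore receive uninfected ancestor, grown from frozen stock, at each transfer. Because the suggested 1% of cells comes from M13, a pilot will try 0%, 1% and 10%, and we will adopt the lowest that preserves IKe. Every fifth transfer, including the last, all filtrates will be spotted on susceptible ancestor. Negative populations will undergo PCR and be reported separately.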